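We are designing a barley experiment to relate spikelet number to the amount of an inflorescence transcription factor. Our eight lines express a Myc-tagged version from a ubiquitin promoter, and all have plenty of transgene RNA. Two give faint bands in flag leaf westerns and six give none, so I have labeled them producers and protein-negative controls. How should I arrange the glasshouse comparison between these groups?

Comparing those groups now could hide a real effect, because your six controls may contain the protein in their developing spikes. A factor transcribed throughout the plant can be broken down in leaves and still accumulate at its native site of action.

Reclassify the lines before assigning pots. Determine when and where the endogenous gene peaks, presumably in young inflorescences, and sow additional transgenic siblings to sacrifice. Test that material alongside leaves, including nontransgenic samples of both and a transfected protoplast positive control. This check matters because little evidence exists on how widely the pattern holds. Then reblot all eight lines in the informative tissue at an identical stage.

Follow up the empty lanes by giving those lines' live leaf protoplasts either 50 µM MG132 or DMSO alone. Collect at zero, two and four hours. Bands exclusive to MG132 suggest proteasomal removal.

For the glasshouse, randomize confirmed lines and their transgene-free siblings within blocks. Do not assume that band intensity measures active dose. The tag may reduce function, so test mutant rescue or include untagged lines.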